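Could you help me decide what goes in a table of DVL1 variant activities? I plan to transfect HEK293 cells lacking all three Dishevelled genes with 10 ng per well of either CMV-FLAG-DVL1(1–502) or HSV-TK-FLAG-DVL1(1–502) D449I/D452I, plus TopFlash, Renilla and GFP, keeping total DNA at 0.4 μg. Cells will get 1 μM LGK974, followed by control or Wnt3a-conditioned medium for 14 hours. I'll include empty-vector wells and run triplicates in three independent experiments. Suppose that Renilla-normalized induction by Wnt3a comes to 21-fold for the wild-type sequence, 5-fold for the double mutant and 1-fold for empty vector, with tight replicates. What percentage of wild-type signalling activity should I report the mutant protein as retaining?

Let's write down the tempting calculation: 5/21 is about 24%, or, subtracting the empty-vector baseline, 4/20 is 20%. For either number to describe the protein, the wells must contain comparable amounts of DVL1. But we have changed two things, the sequence and the promoter. CMV is very strong in HEK293 cells and HSV-TK is much weaker, often by roughly tenfold or more, so 10 ng of each plasmid will probably give us far less mutant protein.

Does anything cancel that difference? Renilla corrects for transfection and cell recovery, and GFP shows delivery, but neither measures DVL1. Dividing Wnt3a by control medium doesn't cancel it either, because in these knockout cells the size of the response depends on how much Dishevelled we put back. Too little limits rescue, while too much activates the reporter without ligand, even with LGK974, and can shrink the fold induction.

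How big would the effect need to be? We are explaining a fivefold gap in response above baseline, and the likely expression gap is at least that large. A fully active mutant could therefore give 5-fold induction, as could an impaired one if low expression is enough for rescue. Since the dose response is nonlinear, we can't simply divide by FLAG band intensity afterwards.

So we shouldn't report any percentage of retained activity. The table can list 21-fold, 5-fold and 1-fold with the promoters stated, noting that the mutant supports some Wnt3a response but its relative activity is undetermined. To get that number, we put both sequences behind the same promoter, titrate the DNA, and blot for FLAG in parallel wells. We then compare basal and stimulated reporter values at matched protein levels, in a range where wild-type rescue is unsaturated and still depends on Wnt3a.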